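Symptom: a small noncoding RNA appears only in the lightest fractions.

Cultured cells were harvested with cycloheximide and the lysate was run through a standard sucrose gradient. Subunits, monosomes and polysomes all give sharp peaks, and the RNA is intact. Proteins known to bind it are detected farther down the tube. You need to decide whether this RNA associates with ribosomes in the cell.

Ribosomes can stay intact while shedding a weakly bound RNA, even after gentle fixation. Try a much stronger treatment: 2% formaldehyde on cells for 10 minutes at room temperature. Quench with glycine, then lyse with sonication on ice, which cross-linked polysomes withstand. Because this dose is not established for most systems, also test 0, 0.5, 1% and something above 2%. For each, calculate the percentage of target at 40S or heavier. Stop where that percentage flattens, or at the last dose that lyses well. Do not back off merely because peaks broaden.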